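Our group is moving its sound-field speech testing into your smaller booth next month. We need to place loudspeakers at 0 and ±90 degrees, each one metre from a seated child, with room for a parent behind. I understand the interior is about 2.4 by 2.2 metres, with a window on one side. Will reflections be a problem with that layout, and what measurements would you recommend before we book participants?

Probably somewhat, but fit is the bigger problem. Even across the 2.4 m dimension, you'd have only 20 cm per side for each cabinet. I'd use shallow speakers, or reduce the radius to 0.75 m if your protocol allows. Put the window behind the child if possible, or cover it with 50 to 100 mm of absorber.

Before booking, mock it up with an adult in the parent's chair. At child ear height, measure background noise, match speaker levels within 1 dB, and check that levels stay within about 2 dB for 15 cm head movements. Record each speaker's impulse response and treat reflections within about 10 dB of the direct sound, including any from the opposite speaker.

Finally, test five or six normal-hearing listeners in both booths. If thresholds or spatial release shift, collect new norms.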